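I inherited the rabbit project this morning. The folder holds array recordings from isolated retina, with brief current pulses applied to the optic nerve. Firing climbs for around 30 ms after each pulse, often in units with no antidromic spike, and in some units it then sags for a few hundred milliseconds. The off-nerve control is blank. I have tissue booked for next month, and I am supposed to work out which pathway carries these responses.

My instinct says gap junctions, but what do I actually have? The blank control shows that the nerve must be stimulated. The missing antidromic spike shows that no such spike was recorded. Neither rules out the stimulation making a cell more excitable. For now, I can only write that the climb depends on nerve stimulation.

I need to treat the climb and the sag as two questions. I will keep units above 1 Hz so a sag can show, and run 100–200 pulses in the dark, one every 1–1.5 seconds. My bins will break at 0, 10, 20, 40, 80, 160, 320 and 640 ms. I will compare each rate with the last 320 ms before the pulse, bootstrapping over trials and correcting by Bonferroni. Anything in the first bin gets a latency check in the raw trace.

The best use of the tissue is 100 µM meclofenamic acid on units I have already characterized. The likely outcome is that closing gap junctions takes away the sag and spares the climb. I would then know the drug had acted, and I would have to give up coupling as the sole source of the climb. A short-lived intrinsic change would be a reasonable candidate.

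A separate run gets 100 µM picrotoxin and 1 µM strychnine. If the sag goes there too, coupled inhibitory amacrine cells are its likely route.

Then I will try 13 mM potassium, reducing sodium to match, and see whether more units are excited while the antidromic proportion stays put. That is only a clue, as I will also be shifting the network and my pool of eligible units.

If there is time for flicker, I will fit sigmoids of spike probability versus filtered stimulus, delay by delay, with both limits floating. A raised floor would mean indiscriminate firing, and a dropped ceiling would mean less gain.

I must not assume that rabbit follows the scant salamander evidence. Even if it does, I will not have eliminated leftover coupling, excitatory synapses or efferents.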